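Can a construct pass its usual checks and still mislead you?

An antibody carrying a short antigenic peptide still recognises its receptor on mouse immune cells. However, the peptide can bind cells on its own account, through an unidentified partner, so the conjugate also stains cells without that receptor.

A kinase bearing the purification tag GST still phosphorylates its established substrate. However, the preparation can also modify a protein that the untagged enzyme leaves alone. Whether this reflects altered shape, altered affinity or a contaminant is unsettled.

In each case, an addition preserves the familiar behaviour while changing another. We ask users to bear this in mind with proposals like the following.

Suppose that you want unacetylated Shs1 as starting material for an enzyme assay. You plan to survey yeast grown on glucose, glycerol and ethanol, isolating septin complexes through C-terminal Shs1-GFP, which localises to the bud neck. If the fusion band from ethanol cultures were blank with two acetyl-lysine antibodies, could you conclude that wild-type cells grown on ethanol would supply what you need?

This inference runs from a fusion to the natural protein. GFP corresponds to the peptide or GST, and bud-neck localisation is the reassuring behaviour that survives. Unlike those additions, which create signals, GFP on Shs1 diminishes one, by an unknown mechanism. You could therefore choose a supposedly unmodified starting material that is already acetylated.

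Because a C-terminal tag itself greatly reduces detectable Shs1 acetylation, we would call that blank inconclusive. Cleaving the tag after purification, as one would for the kinase, cannot supply marks missing from the protein. Run the survey with untagged Shs1, purified through Cdc11-GFP. Divide each eluate between silver staining and both blots, using 7.5% gels, and judge each medium by the native band's signal relative to its amount.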